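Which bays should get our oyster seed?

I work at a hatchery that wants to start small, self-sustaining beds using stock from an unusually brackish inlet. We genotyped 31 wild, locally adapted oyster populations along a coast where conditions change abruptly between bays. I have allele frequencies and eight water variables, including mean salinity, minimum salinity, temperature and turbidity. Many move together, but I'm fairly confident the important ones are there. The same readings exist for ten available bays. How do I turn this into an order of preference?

Patterns like yours arise when a few water conditions select on alleles while other conditions vary alongside them, perhaps because river flow affects them all. With 31 populations, a model containing all eight variables struggles to assign the credit. Its noisy coefficients can produce worse rankings than plain environmental distance. Fitting variables individually counts shared effects more than once, but that can be the smaller error.

So run eight latent factor mixed models. Standardize the water data X, and reuse that scaling for the available bays. Keep all L SNPs passing quality and frequency filters in Y, and choose K from a genetic principal component analysis. With LEA loaded in R, run:

`B <- sapply(1:8, function(k) lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B)`

For each bay, let d be its scaled differences from the inlet. Calculate `mean((B %*% d)^2)`, which is the geometric offset dᵀBᵀBd/L, and start with the lowest-scoring bays.

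The advantage has only simulation support. Compare your order with squared Euclidean distance, rerun with each population removed, and regard bays that change places as uncertain.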